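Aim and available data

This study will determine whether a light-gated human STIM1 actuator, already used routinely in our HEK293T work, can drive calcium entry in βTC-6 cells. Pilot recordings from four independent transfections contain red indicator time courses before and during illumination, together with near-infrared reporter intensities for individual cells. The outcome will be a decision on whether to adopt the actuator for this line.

Primary analysis. We will relate each cell's response to its reporter intensity, retaining marginally positive cells and nonresponders. Restricting analysis to high expressers could wrongly reject the tool, because actuators acting through endogenous Orai can lose effect as their level rises. Uniform success in HEK293T does not exclude this. The behavior is known from just one β-cell line, so we will inspect the scatterplot and use a two-sided Spearman test within each transfection.

Endpoint. Response is defined as (F − F0)/F0 at 100 seconds, with F0 measured before illumination.

Baseline check. Resting signal will also be plotted against reporter intensity, since dark activity could inflate F0. Suspected leak will be assessed by nuclear NFAT in dark-fixed cells.

Decision rule. A negative relationship will trigger a comparison with a single transcript encoding both the actuator and human Orai1, its matching channel. We will adopt that construct if it restores responses among bright cells. A positive slope is not required, because co-expression should largely remove the dependence on expression. Lower actuator dosing is the fallback.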